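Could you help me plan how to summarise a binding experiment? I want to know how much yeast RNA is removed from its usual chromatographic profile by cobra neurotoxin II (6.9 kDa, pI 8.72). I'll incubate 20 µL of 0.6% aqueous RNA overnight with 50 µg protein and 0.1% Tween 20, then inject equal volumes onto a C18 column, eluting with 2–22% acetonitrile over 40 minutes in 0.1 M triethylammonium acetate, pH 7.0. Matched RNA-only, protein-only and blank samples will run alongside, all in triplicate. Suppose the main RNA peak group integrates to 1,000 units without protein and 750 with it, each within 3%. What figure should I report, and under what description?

I first ask what this kind of chromatography was built for. Ion-pair separation in triethylammonium acetate suits clean, soluble oligonucleotides, and using peak loss to measure binding assumes that the RNA stays intact and that bound RNA stays out of the free peaks. Yeast RNA is a heterogeneous mixture, so I would integrate a fixed window for the whole group. A small, moderately basic protein may also release some RNA on the column, where the eluent competes for the phosphates. That could substantially understate binding in the tube, but your question concerns removal from the profile, which is measured directly.

Could the Tween distort things? It is nonionic and should compete poorly with a largely electrostatic interaction, and this compact, disulfide-linked protein is unlikely to unfold in 0.1% of it. It could influence aggregation, but to create a false loss it would have to shift a quarter of the signal only when protein is present. With detergent in the matched controls, I see little reason to expect an independent artefact of that size.

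I also wonder about trace venom nuclease, since an overnight incubation gives it time to act. Its importance depends on the protein's purity, and I would look for new early-eluting fragments in the same traces. Digestion would change the explanation for the loss, although its measured size would stand. The amounts themselves are reasonable: a quarter of 120 µg RNA is 30 µg, or roughly a dozen nucleotides per protein molecule.

I would report a 25% decrease in the main RNA peak-group area relative to the matched RNA-only control, calculated as (1,000 − 750)/1,000, with a propagated uncertainty of roughly 3 percentage points. I would describe it as RNA removed from its usual chromatographic profile by neurotoxin II under these conditions, consistent with binding, without treating it as an equilibrium bound fraction.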